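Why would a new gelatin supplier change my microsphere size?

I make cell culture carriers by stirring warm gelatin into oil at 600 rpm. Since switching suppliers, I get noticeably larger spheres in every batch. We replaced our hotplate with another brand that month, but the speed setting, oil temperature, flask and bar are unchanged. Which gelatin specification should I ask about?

Test the hotplate before blaming the gelatin. Another stirrer model can change particle diameter by a third or so at identical settings, though the evidence is limited and gelatin may behave differently. Make three batches from each supplier's material on the new plate and compare batch means. A remaining gap points to the gelatin. If the old gelatin now gives large spheres too, suspect the plate. Run this even if the required rpm error seems absurd, because displayed speed does not measure agitation. A hardware offset would also recur in every batch.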